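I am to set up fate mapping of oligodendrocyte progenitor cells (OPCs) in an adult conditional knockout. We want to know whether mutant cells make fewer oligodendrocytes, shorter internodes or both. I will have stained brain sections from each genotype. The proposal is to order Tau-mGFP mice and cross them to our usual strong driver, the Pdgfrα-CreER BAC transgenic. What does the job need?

I cannot assume that a driver's reported specificity with Rosa26-YFP carries over. With Tau-mGFP, ours labels so broadly that nothing is countable. Why is unknown, and the little evidence available says that dropping to one tamoxifen dose does not help.

I need the less efficient Pdgfrα-CreERT2 transgenic from 2008, and I must check the paperwork, since our 2010 line has almost the same name. Experience is limited to one colony, and any new pair needs a pilot anyway. Mine will use GFP and PDGFRα staining at day 7 and the endpoint. I want distinct lineage cells, with nearly blank vehicle-treated littermates of matching genotype.

Then I can classify green cells by PDGFRα and shape, provided both genotypes have the same fraction of OPCs labeled. Green does not prove deleted, so I will measure deletion separately. Perhaps half the OPCs will retain the gene, enough to blur a phenotype.

I will therefore trace with the 2008 line, report internodes as partial-deletion data, and confirm cell production using EdU and CC1 in strong-driver mice without Tau-mGFP.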